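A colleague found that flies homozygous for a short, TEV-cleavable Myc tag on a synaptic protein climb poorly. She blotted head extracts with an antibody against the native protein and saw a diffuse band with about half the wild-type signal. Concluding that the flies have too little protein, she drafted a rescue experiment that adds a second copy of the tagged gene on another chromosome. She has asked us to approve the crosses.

Weak, diffuse bands can arise from scarce protein or from a tag that smears normal amounts and impairs detection. Her rescue assumes scarcity. Before crossing, she should incubate nondenatured extracts of both genotypes with and without TEV, verify complete tag removal and unchanged wild-type signal, and blot everything together. The cleaved, loading-normalized knock-in/wild-type ratio estimates abundance. A ratio near one undermines the dosage explanation, whereas a persistently low ratio supports trying the rescue. Evidence for this artifact is narrow, so she should also check by immunostaining.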